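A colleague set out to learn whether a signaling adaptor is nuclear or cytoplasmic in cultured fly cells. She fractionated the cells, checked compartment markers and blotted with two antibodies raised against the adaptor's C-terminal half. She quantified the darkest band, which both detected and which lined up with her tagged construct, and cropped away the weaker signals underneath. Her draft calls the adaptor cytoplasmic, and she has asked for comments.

First deplete the adaptor by RNA interference, confirm that its transcript has fallen, and see which bands weaken on uncropped blots of equally loaded control and depleted fractions. The localization belongs to whichever protein made the measured band, and that protein has not been identified.

Both antibodies cover the same region, so they could share an abundant cytoplasmic off-target. Alignment with the construct does not exclude this, because tags can add more apparent size than their mass explains. The adaptor could be among the cropped signals, perhaps in another fraction. Compartment markers cannot reveal that mistake.

She should add an N-terminal antibody and probe the depletion samples with all three. She should also blot untagged, tagged and empty-vector transfections together, since too little is known about tag shifts to predict hers. She can then recalculate the distribution from the band that declines with every antibody and runs with the untagged adaptor. It may be her original choice, but until it passes, the draft should leave localization open.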